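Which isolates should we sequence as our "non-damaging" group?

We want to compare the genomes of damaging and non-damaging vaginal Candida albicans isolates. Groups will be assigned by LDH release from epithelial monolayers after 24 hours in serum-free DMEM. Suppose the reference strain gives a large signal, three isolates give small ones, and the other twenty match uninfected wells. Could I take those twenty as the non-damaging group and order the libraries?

Hold the order, because that result wouldn't justify the grouping. Your reference can be far more vigorous than the isolates, so its signal doesn't show that modest damage was detectable.

The medium is the first thing to check. In shaken DMEM without serum, clinical vaginal isolates can filament poorly even though the reference forms hyphae, whereas most do filament in buffered RPMI-1640. Since damage in RPMI depends on the hyphal toxin candidalysin, a lack of hyphae could explain flat DMEM readings. However, the defect might reflect buffering and culture format, with your isolates just too weak to detect at a low dose. RPMI hasn't been proven the better medium for damage, so use one plate to find out.

1. Put 5 × 10⁴ epithelial cells in each well of a 96-well plate. Once they are confluent, withdraw serum overnight.
2. Choose the reference and six isolates, including both apparent positives and apparent negatives.
3. Infect under CO₂ in DMEM and, provided the cells tolerate it, RPMI. Omit phenol red and serum. Serum encourages hyphae, but it adds background LDH and can cause clumps.
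4. Use one yeast per 100 epithelial cells and one higher dose, with uninfected and fully lysed wells for each medium.
5. Look for hyphae at 4 and 24 hours, then assay the 24-hour supernatants.
6. Within each medium, calculate percent damage as 100 × (infected − uninfected)/(lysed − uninfected).

If the negatives cause damage only in RPMI, rescreen the collection there. You can keep DMEM if both media give clear signals and similar rankings, or if the higher dose reveals the isolates without saturating the reference. If only the reference registers in either, try a longer infection or another medium.

Choose isolates for sequencing after that rescreen, and call the groups "strong" and "weak", since the assay establishes neither fine ranks nor harmlessness in a host.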